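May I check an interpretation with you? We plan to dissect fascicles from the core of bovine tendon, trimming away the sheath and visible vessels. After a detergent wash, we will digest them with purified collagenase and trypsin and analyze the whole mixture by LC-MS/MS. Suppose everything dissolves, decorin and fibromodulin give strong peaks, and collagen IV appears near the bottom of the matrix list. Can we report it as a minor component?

These peak areas come from searchable peptides, including those from the non-collagenous domains that collagenase spares. In isolated retinal vascular basement membranes, collagen IV stays prominent in a whole digest, so a faint signal there would deserve investigation.

Your sample is tendon core, which consists mainly of fibrillar collagen and contains little basement membrane. A minor collagen IV hit is natural in such material, and you will have discarded nothing from the digest. Keep your workflow and report collagen IV as a minor detected component, without converting its peak area into an absolute amount.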